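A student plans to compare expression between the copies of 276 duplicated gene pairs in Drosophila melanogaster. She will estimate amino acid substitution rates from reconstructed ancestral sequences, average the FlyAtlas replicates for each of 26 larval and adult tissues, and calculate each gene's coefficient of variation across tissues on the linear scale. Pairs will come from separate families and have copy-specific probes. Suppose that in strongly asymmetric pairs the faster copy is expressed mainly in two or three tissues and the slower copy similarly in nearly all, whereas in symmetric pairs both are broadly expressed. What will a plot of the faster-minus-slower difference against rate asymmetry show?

I start with what the coefficient of variation was built for: positive measurements on a scale with a meaningful zero, where spread can sensibly be divided by the mean. Linear FlyAtlas intensities approximately meet those conditions, whereas logged values would not. Copy-specific probes also mean that each profile belongs to one gene.

Arrays do lack a perfect zero, so I wonder about background. A faint gene's silent tissues still give some signal, which raises its mean and lowers its coefficient. To erase the contrast, the faster copy's peaks would have to be barely above that floor. Since it is described as expressed mainly in two or three tissues, I expect at most some compression.

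Could the result depend on choosing this particular summary? For a gene expressed equally in k of 26 tissues and absent elsewhere, the coefficient is about the square root of (26/k − 1). That gives 3.5 for two tissues and 2.8 for three, against a rough 0.2 to 0.6 for a broadly uniform gene. Another measure would have to reverse that ordering to change the conclusion. Tau, entropy and the Gini coefficient can disagree over subtly different profiles, but all would identify the same copy as more restricted here. Related larval and adult tissues make the 26 entries partly redundant, yet both copies face the same panel, and the gap is far too wide for that weighting to close.

So I expect the plot to rise with rate asymmetry. Symmetric pairs should scatter around zero, while strongly asymmetric pairs should have positive faster-minus-slower differences in coefficient of variation, roughly 2 to 3, or somewhat less where background matters. The trend needn't be linear, but it should show that the faster-evolving copy is the more tissue-restricted one in asymmetric pairs.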